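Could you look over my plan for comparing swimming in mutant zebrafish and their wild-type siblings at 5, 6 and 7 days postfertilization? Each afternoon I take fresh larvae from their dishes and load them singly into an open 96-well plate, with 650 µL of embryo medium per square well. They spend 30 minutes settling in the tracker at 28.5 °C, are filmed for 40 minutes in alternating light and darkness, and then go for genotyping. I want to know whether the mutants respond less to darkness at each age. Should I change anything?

Keep loading a fresh, open plate each afternoon, just as you propose.

The setup would need changing if the same larvae stayed in their wells from about day 4 to day 7. Over days, evaporation concentrates the salts, and each refill abruptly dilutes them and disturbs the fish. Losing a fraction f of the water multiplies concentration by 1/(1 − f), so a 20% loss raises it by 25%. For those recordings, you would seal the plate with optical adhesive film, which larvae tolerate without evident harm, and exclude wells with trapped bubbles.

Your larvae, however, spend only 70 minutes in the tracker. Very little of the 650 µL will evaporate in that time, and you never need to refill. Film would solve nothing here and would cost you some wells through bubbles. Proceed as follows.

1. Load one larva per well in fresh medium at 28.5 °C, keeping the volumes equal. Pick from the mixed clutch so that genotypes are scattered across the plate.
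2. Use a spare plate to set movement thresholds. Compare detected movements with the video in both light and darkness.
3. Start at the same hour each afternoon, because activity varies with time of day.
4. Allow the full 30 minutes for settling, then run the same lighting schedule each time. Monitor temperature with the box closed.
5. Inspect the larvae afterward. Exclude injured animals and wells with failed tracking before you learn the genotypes.
6. Calculate each larva's change in activity from light to darkness, and compare mutants with wild-type siblings from the same plate at each age.

Wild-type larvae should swim more when the lights go out. If they do not, check their health, the temperature and your thresholds before interpreting the mutants.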